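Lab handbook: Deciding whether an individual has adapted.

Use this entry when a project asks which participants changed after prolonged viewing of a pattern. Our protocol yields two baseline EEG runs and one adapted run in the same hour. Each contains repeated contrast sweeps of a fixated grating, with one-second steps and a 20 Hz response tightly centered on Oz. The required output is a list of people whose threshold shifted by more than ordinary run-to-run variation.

Most people would subtract thresholds obtained with the whole-head average reference. That leaves shared posterior noise in the estimates, which can hide real shifts.

1. Mend bad channels, because small references magnify their influence.
2. Re-reference to the mean of Oz, O1, O2, POz and Iz. This matters most, because the resulting approximate Laplacian can suppress background more than response.
3. Average trials per step to reduce unlocked activity, then z-score the 20 Hz Fourier amplitude against bins 13–18 and 22–27 Hz.
4. Keep the channel with the highest mean z across the stronger half, since pooling the cluster cancels everything.
5. Heading toward low contrast, record the last nonsignificant step with at least three of its preceding four above 2.33. This tolerates isolated dips.
6. Compare baseline z-scores, failures and ICC(3,1) under both references, because the gain varies. Fix your choice before examining adaptation.
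7. Flag log-threshold shifts from the second baseline exceeding 1.96 times the across-participant standard deviation of baseline differences, since chance rarely produces these. Perceptual change needs behavioral confirmation.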